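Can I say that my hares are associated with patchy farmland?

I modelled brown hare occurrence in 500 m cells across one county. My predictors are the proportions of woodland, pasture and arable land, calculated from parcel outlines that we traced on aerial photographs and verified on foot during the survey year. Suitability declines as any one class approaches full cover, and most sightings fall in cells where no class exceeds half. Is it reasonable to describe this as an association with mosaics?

Your proportions come from traced parcels that were verified on foot, and that settles how to read them. A woodland value of 40 percent means that trees occupy about that share of the cell. So yes, the description is reasonable.

Curves like yours deserve suspicion when the inputs are consensus scores, such as EarthEnv, built by combining several classified maps. A middling score there can arise because the maps gave the same ground different labels. A species recorded in those places may seem to avoid every class, and one would map the largest class score per pixel before saying anything about mosaics.

You have no competing maps behind your numbers. If the largest share in a cell is small, several land uses really are present, and calling that cell uncertain would throw away useful ecological information.

Go ahead with the ordinary write-up. Show the curves over the range you sampled, give your usual validation, and account for where people searched. You can then state that hare occurrence was associated with mixtures of woodland, pasture and arable land at a scale of 500 m.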